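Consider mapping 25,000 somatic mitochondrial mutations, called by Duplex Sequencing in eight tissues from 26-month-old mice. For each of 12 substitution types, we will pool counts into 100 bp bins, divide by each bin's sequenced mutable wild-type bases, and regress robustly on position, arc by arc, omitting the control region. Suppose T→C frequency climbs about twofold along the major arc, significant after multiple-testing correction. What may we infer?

We may infer that somatic T→C mutations are unevenly distributed along the major arc in these old mice, with a mutable base at one end about twice as likely to carry one as a mutable base at the other.

Could base composition produce that slope? With raw counts it could, since a bin with twice as many Ts offers twice as many chances for T→C. Here, however, each count is divided by the number of wild-type Ts sequenced in that bin. If mutations fell at random, doubling the Ts or the coverage would double both the expected count and the denominator, leaving the frequency flat. Bins poor in T give noisier estimates, but they do not tilt the line.

The trend is also well supported. The major arc spans roughly 110 bins, robust regression limits the pull of isolated hotspots, and the significance survives correction for the many slopes tested. Duplex calls require agreement between both strands, so ordinary sequencing errors contribute very little.

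A smooth rise between the replication origins suggests a link to replication. In the strand-displacement model, the parental heavy strand remains single-stranded longest near the heavy-strand origin. Adenine deamination on that strand would be read as T→C on the light-strand reference. If the frequency climbs towards that origin, longer single-stranded exposure is a good candidate explanation, although the map itself does not identify the chemistry.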